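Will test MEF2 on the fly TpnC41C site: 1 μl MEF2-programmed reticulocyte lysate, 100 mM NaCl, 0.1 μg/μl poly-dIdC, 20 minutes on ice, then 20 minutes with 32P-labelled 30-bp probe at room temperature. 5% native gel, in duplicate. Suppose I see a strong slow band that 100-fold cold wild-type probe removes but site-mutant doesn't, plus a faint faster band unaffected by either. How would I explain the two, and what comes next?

Your competitions tell you which sequence each complex prefers, so the remaining question is whose protein is in it. Reticulocyte lysate contains far more rabbit protein than newly translated MEF2, and some of that protein binds DNA. To account for your slow band, though, an endogenous factor would have to give a strong shift from just 1 μl, withstand the poly-dIdC, and depend on the very bases you mutated in the MEF2 site. The lysate comes from enucleate cells and is poor in nuclear transcription factors, so this is much less likely than binding by the protein you programmed it to make. A MEF2 dimer on a 30-bp probe should also run slowly.

You might also wonder whether the faster band is a truncated MEF2 product, since incomplete translation can leave the N-terminal DNA-binding and dimerization region intact. Such a fragment would keep its sequence preference, however, and cold wild-type probe would remove it along with the slow band. A faint band that ignores both competitors better fits an abundant, low-affinity lysate component that a 100-fold excess over trace probe does not saturate.

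I would read the slow band as MEF2 binding specifically to the TpnC41C site and the faster one as nonspecific lysate background. On the next gel, include unprogrammed or empty-vector lysate, which should show only the faint band, and add an anti-MEF2 supershift if you have the antibody. Then move on to whether the site matters in the fly. Compare wild-type and site-mutant TpnC41C reporters, using the same mutation that failed to compete, and examine adult muscles that express the gene, particularly the jump muscle. Reduced mutant reporter activity, supported by MEF2 ChIP or a suitably timed Mef2 knockdown, would connect the binding to regulation in vivo.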